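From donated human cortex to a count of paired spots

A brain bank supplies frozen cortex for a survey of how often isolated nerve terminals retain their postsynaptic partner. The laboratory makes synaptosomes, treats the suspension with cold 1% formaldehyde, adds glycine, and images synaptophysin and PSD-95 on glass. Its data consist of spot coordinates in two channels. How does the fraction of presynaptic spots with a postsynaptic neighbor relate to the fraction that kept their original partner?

A terminal can have a neighbor for four reasons. When false pairs are uncommon, their contributions roughly add:

Observed pairing ≈ true pairing + fixation pairs + handling pairs + chance pairs.

The procedure follows from shrinking the last three terms.

**Fixation pairs arise when reactive particles collide.** Formaldehyde clumps synaptosomes despite short exposure, cold and glycine, probably because its chemistry reverses and escapes quenching. A size cutoff cannot distinguish the resulting doublets from synapses. We therefore need stable bonds and a permanent stop, which ethylene glycol bis(succinimidyl succinate), or EGS, provides.

Since EGS reacts with amines, suspend the material in ice-cold, Tris-free PBS, and pass it through a 27-gauge needle once. Since EGS dissolves poorly in water, make it fresh at 45.6 mg/mL in dry DMSO. Dilute this 1:50 to 1:40 into the sample, giving 2–2.5 mM. After 10 minutes, add glycine, pH 7.0, to 50 mM and hold at 4°C for 30 minutes.

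**Handling pairs arise without any fixative.** They increase with pelleting and waiting, so limit both. Synaptosomes carry a zeta potential near −15 mV, so positive glass captures them with no spin or surface crosslinking. Prepare it beforehand by rinsing in ethanol, applying 1% 3-aminopropyltriethoxysilane at 60°C for 20 minutes, washing three times with water and drying. Allow an hour for attachment, wash twice with PBS, apply 0.05% Triton X-100 for 10 minutes, then block and stain with validated antibodies.

**Chance pairs arise from crowding.** Plate serial dilutions and work where pairing no longer depends on loading.

Finally, test what remains. Formaldehyde clumps human material too, but support for EGS is qualitative and comes from mouse cortex, so compare brightfield sizes with equally loaded unfixed material. Existing aggregates escape that comparison and survive dilution. Stain the largely exclusive markers VGLUT1 and VGAT, and treat double-positive particles as a warning that observed pairing still overstates true pairing.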